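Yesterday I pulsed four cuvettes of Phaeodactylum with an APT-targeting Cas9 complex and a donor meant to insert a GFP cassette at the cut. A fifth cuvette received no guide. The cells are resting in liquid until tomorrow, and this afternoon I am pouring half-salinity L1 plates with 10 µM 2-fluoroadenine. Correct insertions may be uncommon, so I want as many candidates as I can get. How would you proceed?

Put 5 mg/L adenine into today's agar along with the 2-fluoroadenine. It looks unhelpful, being toxic to the wild type and a substrate of the very enzyme you are removing, yet leaving it out substantially reduces knockout recovery. Selection holds with it present, which your fifth cuvette should confirm. Spread everything at several densities. Since the benefit has had little direct testing, plate half of one cuvette without adenine and compare confirmed knockout yields. Allow two weeks or longer, then genotype both alleles and verify the GFP insertion separately.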